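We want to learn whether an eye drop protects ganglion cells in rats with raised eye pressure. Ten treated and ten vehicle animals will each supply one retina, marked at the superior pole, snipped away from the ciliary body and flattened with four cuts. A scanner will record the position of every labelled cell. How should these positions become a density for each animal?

Part of each specimen is removed before measurement, and the amount is uncontrolled. Any step that removes material selectively changes what the remainder represents. Oceanographers meet this when fibrous prefilters meant for large plankton also remove tiny cells, probably by trapping them within the fibres.

Here the snipping takes the outer retina, which holds roughly 500 cells/mm², compared with at least 1,500 centrally. A more heavily trimmed mount therefore looks denser. If vehicle retinas lose more edge, real protection will be understated; if treated ones do, a useless drop may look helpful.

Each mount's own outline is thus the wrong boundary, and total counts are no escape, since trimming lowers them. Express each tissue pixel as distance and angle from the optic disc, and close the four cuts computationally, keeping holes and folds as missing data. Overlay all twenty masks and take their intersection. Divide each animal's cells within it by its area, and confine the claim of protection to that region.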